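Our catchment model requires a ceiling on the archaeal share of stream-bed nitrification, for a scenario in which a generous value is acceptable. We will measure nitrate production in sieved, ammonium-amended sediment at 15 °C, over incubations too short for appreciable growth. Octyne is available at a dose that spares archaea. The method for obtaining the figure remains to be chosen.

The natural method reads one group's contribution from what continues after the other is inhibited. Such treatments often leave a working remnant, which swells the apparent contribution of everything else. A detached millipede leg, for instance, probably retains fluid pressure that makes its joints seem more elastic than they are. Sediment bacteria may likewise keep nitrifying under octyne, which would spoil a best estimate of the archaeal share.

This proposal, however, asks only for a ceiling. Surviving bacteria can only raise the octyne rate, so the true archaeal share lies at or below the measured fraction however well the inhibitor works.

I recommend ordinary paired bottles. Divide nitrate production with octyne by production without it, and enter that ratio in the model as the upper bound.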